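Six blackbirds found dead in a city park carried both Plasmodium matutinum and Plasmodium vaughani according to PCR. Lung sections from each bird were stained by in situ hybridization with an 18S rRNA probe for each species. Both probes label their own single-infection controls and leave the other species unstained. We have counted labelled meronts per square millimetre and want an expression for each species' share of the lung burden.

A meront is counted only if it stains. True densities M and V therefore yield counts A = pM and B = qV, where p and q are the fractions detected. A/(A + B) equals the true share only if p = q, which your controls never established.

Measure the total independently: stain an adjacent section from every bird with a genus probe. If it detects both species equally and no third is present, its density G represents M + V. Since M ≥ A and V ≥ B, the P. matutinum share lies between A/G and 1 − B/G, before sampling error. Report the gap, 1 − (A + B)/G, as unassigned.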